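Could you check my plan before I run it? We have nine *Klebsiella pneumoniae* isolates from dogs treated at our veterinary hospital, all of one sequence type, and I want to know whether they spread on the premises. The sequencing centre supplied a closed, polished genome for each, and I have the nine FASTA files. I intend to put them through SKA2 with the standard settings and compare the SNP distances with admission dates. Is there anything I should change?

Running SKA2 with standard settings is the usual approach, and its weak point is the requirement that a k-mer appear five times in the reads. When raw reads are shallower than about 30×, that rule throws away real variants along with errors and can produce falsely tight clusters. In that situation you would pick a threshold using `ska cov`.

Your inputs, however, are finished assemblies. Count filtering is not applied to them, so there is no threshold to tune and your plan is sound.

Run `ska build` on the nine FASTA files, using k=31. Confirm with `ska nk` that each split k-mer total is reasonably near the assembly length, then run `ska distance`. Set the closest pairs against admission dates, kennels and shared procedures. Small distances between dogs with overlapping stays would support spread within the hospital.

In your report, state that you compared assemblies, and note the ordinary limitation that SNPs in repeats or within 15 bases of another variant can go undetected.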